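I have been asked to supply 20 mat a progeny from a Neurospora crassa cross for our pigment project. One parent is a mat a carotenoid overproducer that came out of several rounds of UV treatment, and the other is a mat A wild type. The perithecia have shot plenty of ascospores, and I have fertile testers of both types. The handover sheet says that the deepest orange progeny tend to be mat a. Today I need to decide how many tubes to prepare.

Forty tubes would give 20 on average if half the progeny were mat a. But I only recover spores that survive, and repeated UV treatment can leave translocations and harmful mutations. If these kill some meiotic products, a linked mating type can become scarce, however randomly I pick. With this parent, 1:1 is unverified.

What I need most is the mat a fraction, p, among unselected viable progeny of these two parents. The remark about orange progeny cannot supply it, because a type can be enriched among the best producers and still be a minority overall. I have no counts, so I will type a pilot of 100, chosen without regard to color. If time rules that out, I will budget pessimistically and freeze spare spores.

For k wanted progeny, the average requirement is k/p viable isolates. For about 95% assurance, I need the smallest n satisfying:

np − 1.645√(np(1−p)) ≥ k − 0.5

Suppose p turns out to be 0.30. Getting 20 then takes about 67 isolates on average, or 89 with assurance. Repeating the calculation at the lower confidence limit, about 0.22 for a pilot of that size, gives a cautious 123. Finally, I divide by the establishment rate. If four germlings in five become cultures, I should pick 154.

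I must also avoid adding a bias of my own. After the usual heat activation, I will spread the spores thinly, allow time for late germination, and take every germling from each plate I use. Taking only the vigorous ones could select against whatever is linked to slow growth.

At the end, I will test each culture against both testers and compare the observed fraction and its binomial interval with my planning value. This cross may prove to be 1:1 after all, or skewed the other way. Only its own counts can tell me.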